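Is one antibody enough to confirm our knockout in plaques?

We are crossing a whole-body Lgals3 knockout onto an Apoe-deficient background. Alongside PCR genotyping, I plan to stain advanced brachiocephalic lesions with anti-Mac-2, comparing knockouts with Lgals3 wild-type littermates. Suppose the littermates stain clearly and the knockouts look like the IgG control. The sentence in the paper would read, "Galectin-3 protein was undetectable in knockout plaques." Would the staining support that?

Yes. Mac-2 is galectin-3, the product of Lgals3, so you are staining for exactly the protein your sentence is about.

The familiar trouble with Mac-2 arises when it is used as a measure of total macrophages. It misses many CD68-positive plaque cells, most of them in advanced mouse lesions, and the share can shift with stage, treatment or genotype. A comparison of macrophage content therefore calls for a CD68 co-stain, with CD68 content and the Mac-2-positive fraction reported separately.

Your sentence infers no macrophage count. Some cells in the wild-type plaques will be negative, but whatever the explanation for them, the clearly positive cells show that your assay detects the protein. An ordinary knockout validation is all you need:

1. Fix and process arteries from both genotypes identically, so that handling cannot account for a missing signal.
2. Choose sections containing comparable lesions, and use a nuclear counterstain to confirm that the knockout plaques contain intact cells.
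3. Stain both genotypes in one run, with the same antibody dilution and detection conditions. Include matched IgG controls for each.
4. Image everything with the same settings, and inspect the whole plaque in each section.
5. Confirm that the littermates show clear cellular staining and that the knockouts show nothing above their controls. Match each slide to its PCR result.
6. Present the wild-type, knockout and IgG images together, and identify the antibody in the methods. Label the panels as galectin-3 staining.

Keep the legend about the protein, as your draft does, since a blank knockout section says nothing about how many macrophages it holds. You do not need CD68, smooth muscle actin or a double-positive fraction to support this claim. If the slides look as you describe, use the single antibody and keep the sentence as written.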